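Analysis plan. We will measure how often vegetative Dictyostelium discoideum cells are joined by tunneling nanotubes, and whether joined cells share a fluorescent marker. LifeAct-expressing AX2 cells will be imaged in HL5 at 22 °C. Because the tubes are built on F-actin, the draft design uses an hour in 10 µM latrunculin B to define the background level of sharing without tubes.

A quick analysis would label the most connected culture as tube-free. In these cells, 10 µM latrunculin B makes nanotubes more than ten times as common, joining about a third of cells instead of a few percent. The background will therefore come from 50 µM cytochalasin D, which leaves no detectable tubes.

We will first compare four DMSO-matched conditions: vehicle, 10 µM latrunculin B, 50 µM cytochalasin D, and both drugs. Tubes will be counted live in brightfield, since fixation damages them and scoring must not depend on F-actin. The combination will carry the most weight, because the untreated rate of about one tube per hundred cells is hard to tell from zero.

Cell health at this cytochalasin dose is not established, so we will check shape and movement after washout. Reduced sharing alone will not be attributed to tubes, as the drug can also affect engulfment and motility.

We will accept the control if tubes persist or rise with latrunculin B, vanish in both cytochalasin conditions, and the cells recover. Surviving tubes or failed recovery will mean changing the dose or inhibitor.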